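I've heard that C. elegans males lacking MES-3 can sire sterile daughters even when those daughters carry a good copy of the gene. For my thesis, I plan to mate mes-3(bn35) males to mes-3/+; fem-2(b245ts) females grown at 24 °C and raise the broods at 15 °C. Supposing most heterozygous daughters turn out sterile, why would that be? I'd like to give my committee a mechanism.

You can expect that outcome. In this cross, roughly three quarters of heterozygous daughters and nine tenths of homozygous daughters are sterile, so a working zygotic copy usually fails to save the germline.

The cause of the excess sterility is the father's lack of MES-3. Daughters with the same genotypes are mostly fertile when their father is heterozygous. The defect probably travels as an absence of H3K27me3 on sperm chromosomes, although that link has not been proved.

The mother's contribution is less settled. She reportedly has to carry both fem-2(ts) and one mutant mes-3 copy. The fem-2 mutation might itself make her offspring vulnerable, but so might something that comes with it, such as growing up at 24 °C.

Your design works under either explanation, so keep its mothers and temperatures. Use first-generation homozygous males raised at 15 °C, add matings with their heterozygous brothers, and compare the two sires within each daughter genotype. Give your committee paternal MES-3 loss as the cause and the missing sperm mark as your working model.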